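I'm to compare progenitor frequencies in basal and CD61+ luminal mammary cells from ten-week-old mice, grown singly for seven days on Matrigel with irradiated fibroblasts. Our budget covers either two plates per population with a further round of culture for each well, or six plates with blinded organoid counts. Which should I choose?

The second option makes being visible a condition of being counted. When a requirement fails along group lines, more sampling just repeats the omission. Requiring two enzyme fingerprints from *Listeria innocua* drops entire strains, because one enzyme gives no pattern for them, possibly owing to methylation.

My dropped group would be small luminal clones. I'd miss around half the productive luminal wells, and six blinded plates could give me a very precise false difference.

I'll take two plates. On day 7 I'll harvest every well separately with dispase and then trypsin, including those where I see nothing, and replate on irradiated fibroblasts. After 6–7 days, any epithelial colony makes its original well positive. I'll report the positive fraction as frequency, and list colonies per clone separately, adjusted for dilution.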